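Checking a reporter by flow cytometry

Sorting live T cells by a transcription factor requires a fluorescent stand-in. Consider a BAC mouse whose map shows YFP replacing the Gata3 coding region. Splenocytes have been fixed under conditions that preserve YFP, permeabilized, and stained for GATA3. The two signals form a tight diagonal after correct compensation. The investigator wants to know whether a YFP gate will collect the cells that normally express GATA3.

That diagonal could mean that both channels measure one molecule. A supposed replacement sometimes leaves a short native coding segment fused to YFP. If the antibody binds that segment, every cell making reporter stains, including cells whose own Gata3 gene is silent.

A conventional cytometer cannot locate staining within a cell, so examine transgenic and wild-type cells by confocal microscopy. GATA3 should be nuclear, and staining that follows YFP into the cytoplasm is a warning. Next, amplify genomic DNA from the 5′ untranslated region into YFP, sequence the product, and compare its translation with the immunogen. Express any fusion in cells lacking GATA3 and stain them alongside cells expressing plain YFP.

If only the fusion stains, the diagonal is no evidence of fidelity. Select an independent marker of the relevant subset. Measure the fraction of YFP-positive cells bearing it and the fraction of marker-positive cells expressing YFP. Compare these with the corresponding GATA3 fractions in age-matched wild types, including a stage when GATA3 expression changes. Agreement supports the gate at the population level only.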